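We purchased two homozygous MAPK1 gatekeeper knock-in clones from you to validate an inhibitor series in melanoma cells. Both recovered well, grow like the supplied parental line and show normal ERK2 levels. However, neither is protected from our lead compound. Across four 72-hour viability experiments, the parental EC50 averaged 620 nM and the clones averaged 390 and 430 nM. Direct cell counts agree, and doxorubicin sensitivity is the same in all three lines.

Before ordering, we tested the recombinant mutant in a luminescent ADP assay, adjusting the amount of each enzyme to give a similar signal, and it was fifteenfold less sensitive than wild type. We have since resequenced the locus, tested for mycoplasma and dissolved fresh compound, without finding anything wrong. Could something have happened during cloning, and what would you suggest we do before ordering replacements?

A cloning fault is unlikely with two concordant clones and your controls, so hold off on replacements. More likely, the mutation weakens ERK2's activity or ATP binding. Matching assay signals could have hidden this, and extra mutant enzyme can inflate a potent compound's IC50. The clones may grow normally by leaning on a backup, perhaps ERK1, leaving them more sensitive if your compound also hits it.

Retest equal enzyme concentrations for initial rate, ATP Km and IC50 at 1 mM ATP, with ERK1 alongside. Measure substrate phosphorylation directly, since ADP assays also count autophosphorylation. Also blot phospho-RSK in all three lines after a two-hour dose series, as phospho-ERK can mislead. Few inhibitors separate ERK1 from ERK2, so test compensation by ERK1 knockdown, which should hurt the clones more.

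If the mutant is weak or phospho-RSK isn't protected, screen other substitutions by inducible expression before editing again, keeping levels modest because excess ERK2 can harm melanoma cells. If phospho-RSK persists at doses that stop growth, suspect another target and run a kinase panel, with a structurally unrelated ERK inhibitor for comparison.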